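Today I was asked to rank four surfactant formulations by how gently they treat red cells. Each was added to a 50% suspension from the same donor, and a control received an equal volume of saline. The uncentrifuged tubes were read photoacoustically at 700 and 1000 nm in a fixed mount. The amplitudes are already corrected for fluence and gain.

Equal hemoglobin in these tubes does not guarantee equal amplitude. In dense suspensions, apparent near-infrared hemoglobin drops roughly in proportion to the cells destroyed, which gives me my ranking.

I'll solve P = εHb·a + εHbO2·b using both wavelengths' extinction coefficients, then sum a and b to get T. Lysis is approximately 1 − T/T0, where T0 belongs to the saline control. The gentlest formulation should retain the highest T, though small differences may be noise. Because the evidence is slim, I'll calibrate with known blends of this donor's cells and lysate.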